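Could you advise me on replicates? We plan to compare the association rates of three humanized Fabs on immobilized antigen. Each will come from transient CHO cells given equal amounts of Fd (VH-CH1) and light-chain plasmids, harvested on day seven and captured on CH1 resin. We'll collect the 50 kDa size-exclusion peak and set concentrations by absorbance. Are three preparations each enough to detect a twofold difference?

Your concentrations assume that everything in one peak is one substance. Whenever related molecules travel together, their sum gets credited to the expected one, and replication repeats the error. People labeling DNA meet this when fluorescent impurities from the dye stock run with the DNA on a gel and are counted as incorporated label.

In your peak, the extra material could be Fd paired with itself. It would absorb light but shouldn't be expected to bind antigen, so you would overestimate active concentration and underestimate the association rate constant. A half-dimer preparation could create your whole twofold difference.

The chaperone BiP normally holds back unpaired heavy chains, but some humanized ones leave CHO cells as stable, disulfide-linked homodimers even when light chain is supplied. These resemble Fab in CH1 capture, size, gel pattern and melting temperature. Before settling on replicates, calculate the Fd–light, Fd–Fd and light–light masses, subtracting 2 Da per disulfide and allowing for modifications, and look for each by non-reduced intact LC-MS. If Fd dimer appears, raise the light-chain plasmid, then recheck mass and binding before making the replicate batches.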